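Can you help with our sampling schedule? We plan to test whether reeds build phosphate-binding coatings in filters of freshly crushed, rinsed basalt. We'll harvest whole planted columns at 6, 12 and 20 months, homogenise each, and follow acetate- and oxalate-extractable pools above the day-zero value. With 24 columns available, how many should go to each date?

Patchy coatings would be the usual worry, but homogenising whole columns deals with that. What affects your allocation is the single baseline, taken straight after a drastic preparation. A reference with signal that later samples lack makes effects look too small. Bare plastic does this in disinfection tests, removing bacteria, probably by adhesion, that coated plastic leaves suspended.

Your day-zero grains probably owe much of their yield to crushing damage, which leaching wears away. Growing coatings could thus look like losses.

Even rinsed basalt can yield more to both reagents when fresh than after 20 months, so that subtraction cannot measure coatings. Leave twelve columns unplanted, give them identical flow, and harvest four planted and four unplanted on each date. Compare within dates for the reeds' relative effect. Report all values, including day zero, as extractable pools, and examine grain surfaces before claiming coatings.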